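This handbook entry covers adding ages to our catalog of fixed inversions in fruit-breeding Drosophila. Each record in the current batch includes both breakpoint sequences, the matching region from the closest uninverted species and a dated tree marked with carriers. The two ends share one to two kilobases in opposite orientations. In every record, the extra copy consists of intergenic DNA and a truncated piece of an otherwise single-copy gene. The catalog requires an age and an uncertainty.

Two copies begin accumulating differences when they are made, so their divergence dates an inversion if the same event made them. That condition fails when an inversion splits an older tandem pair, a history suggested by complete related genes at both ends. In this batch, the extra copies are gene fragments with adjoining intergenic DNA. This is the structure left by repair of staggered breaks, so use the standard calculation.

1. Align both ends with the uninverted region and mark the limits of the shared segment. Including flanking sequence that was never copied would inflate divergence.
2. Keep the noncoding positions and mask any transposon insertions. Coding sites may be constrained in the working gene, and transposons have histories of their own.
3. Calculate divergence per site, K, with a correction for multiple substitutions. Raw mismatch counts miss repeated changes at one position.
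4. Calculate T = K/(2r), taking r as 0.011 per site per million years. The factor of two allows for change in both copies. For example, a K of 0.044 corresponds to two million years.
5. Convert the confidence limits of K in the same way. Short segments contain few differences and give wide intervals. Record the assumed rate too, since every age scales with it.
6. Read two dates from the tree: the carriers' common ancestor and their separation from the nearest noncarriers. The inversion should fall between them, which provides a check on the clock.
7. Enter T as the inversion's age when its interval is compatible with those dates. If it is not, flag the record for review. Gene conversion can make copies look too young, while ancestral polymorphism can make an inversion older than the tree suggests.

Save the alignment with the entry, because it supports giving the duplication and inversion the same date.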